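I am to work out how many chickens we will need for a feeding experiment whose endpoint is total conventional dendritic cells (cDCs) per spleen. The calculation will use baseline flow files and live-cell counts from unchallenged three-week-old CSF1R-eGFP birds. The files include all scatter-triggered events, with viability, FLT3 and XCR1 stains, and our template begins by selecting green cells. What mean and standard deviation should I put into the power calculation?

Both inputs have to describe total cDCs, and the template won't give me that. In this line, some splenic cDCs have little or no eGFP signal, so starting with green cells can drop about a fifth at this age. My group size would then rest on a different quantity from our endpoint.

Could I just scale everything up? No, because that assumes every bird loses the same share, and variation between birds is exactly what I am trying to estimate.

Fortunately, the files hold what I need. I'll go back to all live singlets, plot FLT3 against XCR1 and take the FLT3-high XCR1-positive cluster. I'll leave out weak FLT3 staining, which can come from macrophage-like cells. Only after that will I divide the cluster by eGFP and note both fractions for each bird.

Each spleen's total will be its live-cell count multiplied by the whole cluster's fraction of live singlets. I'll take the mean and standard deviation from those totals, and specify the same gating for the feeding experiment.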